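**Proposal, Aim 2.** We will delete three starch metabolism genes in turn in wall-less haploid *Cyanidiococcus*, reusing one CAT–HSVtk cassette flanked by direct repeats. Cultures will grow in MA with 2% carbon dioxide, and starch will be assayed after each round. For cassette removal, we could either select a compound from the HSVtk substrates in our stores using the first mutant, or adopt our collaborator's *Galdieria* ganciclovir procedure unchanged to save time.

**Review.** The second option rests the whole schedule on a negative selection validated in someone else's organism. Carrying the same enzyme does not ensure that two hosts die from the same compound. Where killing is lost, the starting population persists and hides the few cells that have changed.

In this aim, those few are the recombinants needed for the next deletion. Ganciclovir inhibits CAT–HSVtk *Cyanidiococcus* only slightly, despite its success in *Galdieria*. There is no established explanation. Round one would probably leave a population that was still chloramphenicol-resistant, making selection in round two meaningless.

I support the first option, and the applicants can start from a known answer, which is 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine) at 10 µg/mL. They should check that their stores hold this compound, as 5-fluorouracil and 5-fluoroorotic acid are different drugs. The first mutant and wild type should receive twofold steps around that dose in chloramphenicol-free MA, with untreated controls. The right dose kills most marked cells by day 7 and spares wild type.

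The timetable should allow about 21 days per round for outgrowth, plus cloning. Because an HSVtk mutation could also permit survival, each clone must pass flanking and cassette-specific PCR and prove chloramphenicol-sensitive before the next transformation.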